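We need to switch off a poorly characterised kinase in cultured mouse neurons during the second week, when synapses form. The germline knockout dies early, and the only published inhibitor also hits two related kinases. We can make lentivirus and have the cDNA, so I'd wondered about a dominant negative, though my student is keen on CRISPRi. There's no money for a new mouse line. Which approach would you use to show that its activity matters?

I'd back your student's CRISPRi, with rescue by wild-type or kinase-dead cDNA. Knockdown shows that the protein matters, and the rescue comparison shows whether its activity does. An overexpressed dominant negative can soak up partners shared with related kinases, leaving much the same doubt as the inhibitor.

Test three or four guides near the transcription start site with dCas9-KRAB, and keep two giving at least 80% knockdown. Transduce at about 2 to 4 days in vitro, since depletion usually takes five to seven days, and check protein at days 7 and 10 if you can. Supply tagged cDNA on a second virus under the synapsin promoter, titrated towards endogenous levels. Without the native promoter and 5′ UTR, it should escape the guides. If the large CRISPRi virus gives poor titres, use shRNA with resistant cDNA.

Compare a non-targeting guide, knockdown alone and both rescues. For the dead version, change the catalytic aspartate to asparagine and confirm normal expression and localisation. Score paired presynaptic and postsynaptic puncta blind at day 14 in at least three independent cultures. Check survival and dendrite length at days 7 and 14, because an earlier growth defect can masquerade as a synaptic one.

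The weakness is timing, so clone an analogue-sensitive version alongside, with the gatekeeper changed to glycine or alanine. If it rescues the knockdown, add about 1 µM 1-NM-PP1 from days 7 to 14, refreshing it with medium changes. That gives rapid, reversible inhibition with the protein still present. Include vehicle and drug-treated wild-type rescue controls. Some kinases don't tolerate the mutation, which is why I wouldn't rely on it alone.

If it fails, a dTAG degron on the rescue construct gives you timing within hours, though it removes the whole protein. The published inhibitor is useful supporting evidence, particularly if a drug-resistant version of your kinase reverses its effect.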